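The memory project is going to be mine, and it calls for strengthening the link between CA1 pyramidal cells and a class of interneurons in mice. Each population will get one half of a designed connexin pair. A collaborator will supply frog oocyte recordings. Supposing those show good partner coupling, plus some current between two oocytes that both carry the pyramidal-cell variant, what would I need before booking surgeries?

Coupling among pyramidal cells would confound the memory results, so my instinct would be to redesign. But a variant that self-couples in oocytes can lack detectable self-coupling in mammalian cells, and I might discard a usable tool. What I need most is a mammalian test at my intended expression.

I'll transfect separate HEK293FT populations with green- or far-red-tagged variant, starting at 250 ng DNA and covering expression through and above my target. After 16–18 hours I'll co-plate them overconfluent on fibronectin for 20–24 hours and confirm membrane localization. My flow cytometry score will be 100 × dual-labelled cells / all labelled cells, with doublets excluded. Wild-type and partner pairs must score positive, and incompatible pairs should give roughly 1–3%. I'll also test against Cx36, Cx43 and the other hippocampal connexins.

If self-scores stay at background, I'll confirm by patching Cx43/Cx45 knockout pairs, selected alike across transfected groups, with Cx36 and untransfected controls. Self-coupling that persists at the expression I need means redesign. Otherwise I'll book mice for the intended pair, for each variant on both sides, and for an untreated comparison.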